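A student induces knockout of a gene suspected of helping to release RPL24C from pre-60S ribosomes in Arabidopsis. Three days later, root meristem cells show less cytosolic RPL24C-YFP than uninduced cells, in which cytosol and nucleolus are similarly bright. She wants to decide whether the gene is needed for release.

Question 1. Does the weaker signal show that release still works?

It does not. A rise is expected in yeast and human cells, but in Arabidopsis this fusion starts high in the cytosol and declines during a block. Images count free and particle-bound protein together, so they can hide growth of the bound pool.

Question 2. What should she image, and what counts as a positive result?

She should use YFP-NOG1-1, which is normally nucleolar and is inferred from yeast to depart after RPL24C. Its low cytosolic baseline matters more than being the direct substrate. At about three days, with matched settings, a positive result is higher mean cytosolic intensity after background subtraction. The evidence is too sparse for a standard cutoff, so she must derive one from her control roots.

Question 3. How can she tie that result to RPL24C?

Other maturation faults might also move NOG1-1. She should purify cytosolic 60S particles on sucrose gradients and look for enrichment of RPL24C, NOG1-1 and BUD20 over controls by mass spectrometry, normalized to total signal.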